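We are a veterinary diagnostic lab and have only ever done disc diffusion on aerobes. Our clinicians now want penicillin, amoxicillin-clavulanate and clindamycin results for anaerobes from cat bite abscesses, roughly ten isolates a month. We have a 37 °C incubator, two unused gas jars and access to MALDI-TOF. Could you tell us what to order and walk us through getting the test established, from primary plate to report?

Use gradient strips, since disc breakpoints miss many feline anaerobes. Order benzylpenicillin, amoxicillin-clavulanate (2:1 for CLSI) and clindamycin strips, Brucella blood agar with haemin and vitamin K1, Brucella broth, anaerobic transport tubes, gas sachets, indicators, nitrocefin discs and Bacteroides fragilis ATCC 25285. Check the jar seals, then get several control runs in range before reporting.

Ask for aspirated pus. Gram stain it, plate promptly on pre-reduced agar, and culture aerobically too for Pasteurella. Incubate anaerobically at 37 °C, examining at 48 hours and five days. Subculture predominant colony types anaerobically and on chocolate agar in CO2 to confirm obligate anaerobes, then identify by MALDI-TOF. Your second jar lets primary plates stay undisturbed.

Suspend fresh growth in broth to McFarland 1, swab the plates, let them dry and apply one strip per 90 mm plate. Get them into the jar within 15 minutes, alongside the control. Read at 48 hours following the insert, counting colonies inside the clindamycin ellipse.

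CLSI susceptible limits are 0.5 mg/L for penicillin, 4/2 for amoxicillin-clavulanate and 2 for clindamycin. Check these against the current edition and label them as human-derived. Report nitrocefin-positive isolates as penicillin resistant regardless of MIC. Strips can read penicillin MICs too low in fastidious anaerobes, and a negative nitrocefin test cannot exclude resistance, so mark susceptible penicillin results for these as unconfirmed.

Expect about a week's turnaround, so issue preliminary identifications. Freeze isolates, and send the first ten, plus any poor growers, to a reference laboratory for comparison by agar dilution. Include penicillin-susceptible isolates, since confirming only resistant ones cannot reveal missed resistance.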